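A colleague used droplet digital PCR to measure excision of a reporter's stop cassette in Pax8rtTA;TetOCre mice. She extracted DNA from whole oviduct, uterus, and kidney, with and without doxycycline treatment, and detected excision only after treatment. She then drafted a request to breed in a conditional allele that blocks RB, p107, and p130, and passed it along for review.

The request is premature, because her panel omits an organ this mutation endangers. The driver recombines in thymic epithelium without doxycycline, and blocking the RB family there can enlarge the thymus fatally. She should collect thymi, especially from never-treated mice, sort EpCAM-positive cells so thymocyte DNA cannot drown the signal, and calculate excised copies divided by excised plus intact copies. Published evidence is sparse, so her own measurement matters. If excision appears, she should pilot the real genotype with and without doxycycline, comparing breathing, thymus weight, and histology against Cre-negative littermates.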